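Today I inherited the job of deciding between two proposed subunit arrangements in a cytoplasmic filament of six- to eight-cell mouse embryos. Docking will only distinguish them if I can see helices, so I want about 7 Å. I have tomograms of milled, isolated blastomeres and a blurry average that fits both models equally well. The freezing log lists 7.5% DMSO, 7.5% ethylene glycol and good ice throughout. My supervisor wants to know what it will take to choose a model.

My choice depends on alignment, and alignment depends on contrast. The logged dose suits an 80 µm embryo, yet these cells are about 35 µm. Good ice only tells me there was enough cryoprotectant. Collecting more of the same would preserve the contrast penalty from any excess.

These blastomeres vitrify reliably at 2.33% of each agent, about a third of the logged amount, while 1.75% is too little. I'll make fresh grids, aiming for ten minutes from starting dissociation to plunging.

First I'll dissolve the zona in acidic Tyrode's for about 10 seconds and wash through KSOM five times. Next comes PBS with 0.5% trypsin and 1 mM EDTA, at 37°C for no more than 2 minutes. After five quick washes in PBS with 4% BSA and 0.5 mM EDTA, I'll tease the cells apart there using a 50 µm pipette.

They then spend 3 minutes in KSOM with 1.75% of each agent and 3 minutes at 2.33%. I'll transfer them in 2–3 µL of that solution onto glow-discharged 200-mesh gold R2/2 grids, avoiding clusters because those vitrify worst. I'll blot for roughly 6 seconds at 25°C and 95% humidity before plunging into ethane.

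Our plunger may differ, so I'll bracket the dose and take the lowest that repeatedly gives vitreous lamellae. I can't promise a particular gain, since the effect of dose hasn't been isolated. I'll compare old and new contrast at the same thickness and defocus, then plot 1/d² against ln N for resolution d and particle count N. The slope is 2/B, so steeper is better. Extrapolating to 7 Å and dividing by particles per embryo gives my embryo requirement.

Before docking, I'll check for dissociation damage: reaggregated cells should form blastocysts, and my average should agree with an intact-cell map. Whole-embryo controls need further incubations at 3.5% of each for 6 minutes and 7.5% for 3 minutes.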